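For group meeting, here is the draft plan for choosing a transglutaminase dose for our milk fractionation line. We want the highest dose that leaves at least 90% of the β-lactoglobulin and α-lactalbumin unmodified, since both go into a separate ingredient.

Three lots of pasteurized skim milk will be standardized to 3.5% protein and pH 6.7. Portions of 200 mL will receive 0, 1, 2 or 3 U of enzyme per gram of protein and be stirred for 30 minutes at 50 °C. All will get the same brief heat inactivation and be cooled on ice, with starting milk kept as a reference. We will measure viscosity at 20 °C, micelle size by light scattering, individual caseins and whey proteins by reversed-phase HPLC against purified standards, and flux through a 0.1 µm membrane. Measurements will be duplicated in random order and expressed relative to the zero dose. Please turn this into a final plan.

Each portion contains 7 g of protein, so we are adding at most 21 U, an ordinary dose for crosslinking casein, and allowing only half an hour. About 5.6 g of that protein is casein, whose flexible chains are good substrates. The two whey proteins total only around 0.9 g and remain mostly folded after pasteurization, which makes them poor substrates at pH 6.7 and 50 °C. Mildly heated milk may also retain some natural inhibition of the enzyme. None of that guarantees 90% survival, so the decision rests on the measurement. Where will the products of the reaction appear in our chromatogram? Crosslinked casein will be a varied mixture that is absent from both the purified standards and the zero dose, and some could elute under the whey peaks. Our whole allowance is about 0.09 g of whey protein. Assuming similar detector response, less than 2% of the casein could replace that signal. We do not know that this overlap occurs, but it would grow with dose, just as real loss would, so steady peaks cannot prove survival.

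Our final plan keeps the drafted lots, doses and measurements and adds a separation by size. We will run every sample and its starting milk on non-reducing SDS-PAGE, quantifying both whey monomers by densitometry against a dilution series of standards. We will choose the highest dose at which both bands clearly retain at least 90% in all three lots, even if HPLC would allow more.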